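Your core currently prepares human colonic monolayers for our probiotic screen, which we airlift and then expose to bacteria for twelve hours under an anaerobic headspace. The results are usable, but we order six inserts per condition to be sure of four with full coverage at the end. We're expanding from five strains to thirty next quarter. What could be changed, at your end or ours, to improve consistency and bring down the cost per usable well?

The best first step is to find out when coverage is lost, so please photograph whole membranes from your next two batches on receipt, before exposure and at twelve hours.

1. If gaps appear before exposure, we should standardise passage and seeding density, and release inserts only after imaging and TEER checks. Try delaying airlift until two days after confluence.
2. If bacteria-free controls fail during exposure, check for drying and keep the basal medium oxygenated.
3. If losses follow particular strains, check pH and try a tenfold lower dose. Record these losses, as they may be real effects.
4. If losses span strains, suspect the support, since Matrigel-coated 0.4 µm PET can fail under anaerobic airlift, especially with bacteria. We could pilot 8 µm PET with a thin, anchored, dried collagen I film beneath the Matrigel (large pores alone prevent confluence). Savings are uncertain, so we'd compare cost per usable well.

For thirty strains, I suggest one cell bank and batches of ten, each with shared controls and a reference strain. Once about 90% survive, order five inserts per condition. Piloting 96-well inserts could save more, with hits confirmed in your current format.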